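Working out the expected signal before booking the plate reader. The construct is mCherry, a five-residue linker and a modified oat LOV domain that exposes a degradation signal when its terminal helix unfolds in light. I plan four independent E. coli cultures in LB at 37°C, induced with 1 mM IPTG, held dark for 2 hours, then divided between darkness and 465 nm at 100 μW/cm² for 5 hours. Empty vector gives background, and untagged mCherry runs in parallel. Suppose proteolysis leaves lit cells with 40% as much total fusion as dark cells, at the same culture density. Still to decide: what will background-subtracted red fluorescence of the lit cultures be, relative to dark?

The lit cultures should read roughly 40% of the dark value, a drop of about 2.5-fold.

Red fluorescence tracks the amount of mature mCherry. Proteases that engage the exposed tag unfold and digest the fusion processively, so losing the protein means losing its signal. Culture densities match, and subtracting the empty vector removes the background from cells and LB.

Could unfolding in the light also make the fusion aggregate, lowering fluorescence beyond what proteolysis removes? That would require much of the surviving protein to become both insoluble and nonfluorescent. Light releases only a short terminal helix, reversibly, while the LOV core stays folded. mCherry is a separate, very stable barrel that generally keeps fluorescing even when a fusion partner drags it into aggregates, and a whole-culture reading would still count it. Aggregation should therefore make little difference to the ratio.

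Faster turnover leaves a somewhat younger protein pool, with slightly less of its chromophore matured, so the reading may fall a little below 40%. Bleaching should be negligible because mCherry absorbs weakly at 465 nm and the total dose is only 1.8 J/cm². Untagged mCherry should accordingly read about the same in light and dark.

For the booking, I will set the gain on the brightest cultures and keep it fixed, expecting about 4,000 background-subtracted units in the light for every 10,000 in the dark.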